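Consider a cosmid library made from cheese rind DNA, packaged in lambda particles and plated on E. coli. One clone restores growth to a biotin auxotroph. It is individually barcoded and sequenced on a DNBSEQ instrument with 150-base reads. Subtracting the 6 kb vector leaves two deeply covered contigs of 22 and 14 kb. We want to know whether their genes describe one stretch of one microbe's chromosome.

Start with ligation, which can give either one insert with one backbone or the circle vector, A, vector, B. Packaging then selects for length:

Total length = combined insert length + (backbone count × vector length).

Our alternatives measure 42 and 48 kb, both inside the window of roughly 38 to 52 kb. Next, short reads merge identical backbones, and subtraction removes them. A double construct and a single insert with a gap therefore both yield two contigs.

To separate them, count backbones. Each has two ends, so untrimmed reads from a restreaked colony should show two or four vector junctions. Each also contributes reads, so median vector depth divided by median insert depth should approach one or two. These predictions are untested deductions, and coverage bias blurs the ratio.

Proof requires long reads crossing each complete backbone into unique flanks. Cutting once per backbone, and nowhere else, should then give one 42 kb fragment or two totalling 48 kb. In the latter case, A and B need independent taxonomic assignments. Until this is settled, their linkage is unknown.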